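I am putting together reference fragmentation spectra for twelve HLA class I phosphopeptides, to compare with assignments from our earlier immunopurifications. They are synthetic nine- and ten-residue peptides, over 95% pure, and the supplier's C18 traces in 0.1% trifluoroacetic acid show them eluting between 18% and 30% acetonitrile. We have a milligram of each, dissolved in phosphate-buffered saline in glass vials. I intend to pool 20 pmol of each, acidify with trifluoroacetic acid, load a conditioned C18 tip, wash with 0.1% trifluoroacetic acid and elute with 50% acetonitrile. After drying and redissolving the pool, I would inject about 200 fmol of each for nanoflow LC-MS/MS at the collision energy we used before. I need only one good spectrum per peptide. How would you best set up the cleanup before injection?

The main thing your cleanup has to remove is the saline, since sodium and phosphate can form adducts and foul the emitter. Neither is retained appreciably on C18, so both should leave in the flow-through and wash. Phosphate would compete with your peptides on a titanium dioxide or immobilised metal column, but reversed-phase binding depends on hydrophobicity and offers no such competition. The buffer does consume some acid, so the loading solution needs enough trifluoroacetic acid to bring it below about pH 3.

Could the peptides wash off with the salt? Short phosphopeptides can be too hydrophilic for a C18 tip, but yours need 18% to 30% acetonitrile to elute in the same acid you will use. A tip is cruder than the supplier's column, yet that leaves ample retention in an aqueous wash, and 50% acetonitrile should release even the latest of them. Capacity is comfortable too. Twelve peptides at 20 pmol each total roughly 0.3 µg, whereas ordinary tips hold a few micrograms.

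Some material will stick to surfaces. That loss is negligible in milligram stocks, and matters more during drying or passage over metal in the chromatograph, which can bind phosphate groups. However, you are injecting only 1% of the pool, and 200 fmol is generous for nanoflow analysis. Even a tenfold loss should leave enough for a good spectrum, and uneven recovery does not change how a peptide fragments. Phosphoserine, phosphothreonine and phosphotyrosine all tolerate brief exposure to dilute acid, while impurities below 5% will mostly be excluded by precursor selection.

Nothing here justifies an enrichment step or a different sorbent, each of which would add handling and losses of its own. I would run the cleanup as you have described it, and I am confident that you will get all or nearly all twelve spectra at the first attempt. Just check the sequence list before pooling, and put any peptides of identical mass, especially phosphosite isomers, in separate pools so that each reference has an unambiguous identity.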